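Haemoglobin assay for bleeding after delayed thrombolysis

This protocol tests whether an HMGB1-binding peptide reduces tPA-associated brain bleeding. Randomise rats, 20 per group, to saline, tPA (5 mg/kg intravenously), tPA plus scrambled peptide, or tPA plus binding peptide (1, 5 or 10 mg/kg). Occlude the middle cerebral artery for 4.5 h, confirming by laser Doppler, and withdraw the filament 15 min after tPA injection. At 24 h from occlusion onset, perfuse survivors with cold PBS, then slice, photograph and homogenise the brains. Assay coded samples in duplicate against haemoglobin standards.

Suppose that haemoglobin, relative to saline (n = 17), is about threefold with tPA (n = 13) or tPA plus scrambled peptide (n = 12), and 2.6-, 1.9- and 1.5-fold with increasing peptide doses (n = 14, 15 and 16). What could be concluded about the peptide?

If the apparent protection were false, the likeliest hidden step would be the loss of animals before 24 h, since coding, duplicates and standards say nothing about brains never assayed. Rats with the worst bleeds may well die first.

To manufacture a benefit, however, the peptide groups would have to lose more heavy bleeders than the controls. Assuming the missing animals died, losses run the other way: seven with tPA, eight with scrambled peptide, and six, five and four with increasing doses, against three with saline. Even if the missing scrambled-peptide rats bled no more than their surviving companions, the four missing top-dose rats would need to average about nine times the saline value to erase the difference. That is implausible when survivors average 1.5-fold and survival is no worse. Selection more probably understates both the harm from tPA and the protection.

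The reasonable conclusion is that the peptide reduces tPA-associated brain bleeding in this model, dose-dependently and, given a dose-matched scrambled control, sequence-specifically. The top dose roughly halves haemoglobin among survivors, removing about three quarters of the excess over saline. Deaths should be reported alongside, although these numbers do not establish a survival benefit, and the assay alone does not prove that HMGB1 binding is the mechanism.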